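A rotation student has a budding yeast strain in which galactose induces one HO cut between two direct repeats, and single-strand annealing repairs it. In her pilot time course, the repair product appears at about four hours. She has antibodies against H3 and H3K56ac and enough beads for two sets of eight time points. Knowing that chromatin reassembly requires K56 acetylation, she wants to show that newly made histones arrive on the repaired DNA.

**1. What should she expect from a straightforward time course in wild-type cells?**

She should expect H3K56ac per H3 to stay roughly flat, even if reassembly goes perfectly. ChIP captures only the acetylation remaining at fixation, and sirtuins, presumably Hst3 and Hst4, seem to strip it from incoming histones before it builds up. Although the checkpoint can downregulate Hst3, she cannot rely on that to protect the mark after one repairable cut.

**2. How should she use her two sets of samples?**

She should give one culture 25 mM nicotinamide to inhibit sirtuins and leave its twin untreated. The inhibitor must be present before reassembly and remain throughout, so adding it with the galactose is convenient.

After an uncut sample, most time points should cluster around four hours. The signal fades even with nicotinamide, so a late harvest could miss it. She should measure cutting and repair in both cultures to confirm the timing, and blot for Rad53 phosphorylation to see whether treatment changes the checkpoint.

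From each chromatin preparation, she should precipitate both H3K56ac and H3, then amplify a site about 0.6 kb from the cut and an uncut locus. She calculates R = (H3K56ac IP/input)/(H3 IP/input) and divides by the value before cutting. Each locus gets its own plot, since the drug can alter acetylation everywhere.

**3. How should she interpret the curves?**

A brief rise confined to the break in treated cells supports local deposition followed by rapid deacetylation. Assembly itself is judged from the fall and return of total H3. If the treated curve is also flat, she should check drug activity by bulk H3K56ac immunoblot, check antibody specificity with an rtt109 deletion, and consider background from local transcription. The evidence for this pattern is narrow and establishes neither the enzyme nor its rate, so her own replicates must define the peak's height and timing.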